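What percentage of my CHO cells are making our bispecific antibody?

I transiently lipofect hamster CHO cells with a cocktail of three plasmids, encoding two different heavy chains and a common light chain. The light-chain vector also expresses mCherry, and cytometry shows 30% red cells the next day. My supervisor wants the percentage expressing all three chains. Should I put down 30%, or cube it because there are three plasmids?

Best answer: Use neither number. Cubing assumes that the plasmids are expressed independently, which underestimates the overlap. Quoting 30% assumes that they are always expressed together, but cells can take up thousands of copies and still fail to express one or more plasmids.

Give each heavy-chain plasmid its own distinguishable reporter and repeat. Compensate with single-plasmid transfections, and set each threshold on cells given every plasmid except that one. Count live singlets above all three thresholds, reporting the any-positive fraction separately. Adding DNA is unlikely to close the gap.

For your existing run, you can only estimate:

Complete fraction = red fraction × c / [c + q(1−c)].

Here c is the share of expressing cells that express all three, and q is the share of partial expressers that are red, between 1/3 and 2/3 if the plasmids behave alike. Taking c as about one half gives roughly 18–23%. That c comes from limited evidence in human cells, so measure yours. Choose bright reporters, because dim ones make complete cells look partial.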